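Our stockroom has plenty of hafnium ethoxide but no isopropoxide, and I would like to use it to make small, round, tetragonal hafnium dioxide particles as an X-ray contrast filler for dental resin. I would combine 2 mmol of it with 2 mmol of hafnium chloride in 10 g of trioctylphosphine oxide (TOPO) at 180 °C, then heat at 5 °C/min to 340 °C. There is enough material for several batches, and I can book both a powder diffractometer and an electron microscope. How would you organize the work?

A diffraction pattern records the crystals that grew over the whole heating history, so two flasks finishing at the same temperature can give different patterns. With hafnium chloride and hafnium isopropoxide in TOPO, your schedule gives monoclinic rods, while adding the mixed powder at 340 °C gives dots about 4 nm across. Diffraction points to tetragonal dots, with cubic difficult to rule out. Whether ethoxide behaves alike is an open question, but if it does, your plan would miss both the shape and the phase. Compare the two schedules first.

1. In a glovebox, prepare two sealed portions, each containing 2 mmol of hafnium chloride (0.64 g) mixed with 2 mmol of ethoxide.
2. Degas two 10 g portions of the same TOPO under vacuum at 120 °C for one hour, in 100 mL three-neck flasks. Switch to argon and log both internal temperatures.
3. Heat one flask to 340 °C, stir vigorously, and tip in its powder against an argon counterflow. Work behind a shield in a hood, since flammable, corrosive vapors can evolve rapidly.
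4. Add the other portion at 180 °C and ramp as you proposed.
5. Hold both at 340 °C for the same time, starting with two hours and following them with aliquots.
6. Cool to about 80 °C, wash with acetone and centrifuge.
7. Determine phase by powder X-ray diffraction and shape by low-dose microscopy. High-resolution imaging can turn hafnia dots monoclinic. If you need to distinguish tetragonal from cubic, try Raman spectroscopy or pair distribution analysis.

If both flasks give monoclinic rods, check the TOPO quality and look for a temperature dip during addition, then try adding at 390 °C. If both give dots without monoclinic peaks, keep the simpler ramp. If only the hot addition does, make your filler that way.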